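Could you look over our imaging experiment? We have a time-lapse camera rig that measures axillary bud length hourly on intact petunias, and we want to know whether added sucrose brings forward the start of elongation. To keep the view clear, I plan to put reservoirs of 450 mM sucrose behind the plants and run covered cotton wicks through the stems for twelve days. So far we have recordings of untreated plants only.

A bud's growth curve reflects the sugar that enters the plant, which can be much less than the reservoir suggests. Solutions of 300 mM or more can crystallize along covered wicks, so your camera could record a delivery failure that looks like indifference to sucrose.

Stay at 450 mM (154 g/L), but supply it through a cut leaf stalk. In rose, that is the rachis. Petunia has simple leaves, so use the petiole at the filmed node. Cut off the blade, immediately submerge the stump in a 1.5 mL tube clamped out of the sight line, and replenish as needed. Choose petioles long enough to lose another 0.5 cm on day seven, and return them to the liquid promptly. Prepare control plants identically with an osmotically matched mannitol solution.

The technique comes from rose, so pilot it first. Compare tube weight loss with an evaporation blank for all twelve days, recutting if uptake stops, and confirm entry with ¹³C-sucrose. Film some cytokinin-treated plants as well, to establish that buds can elongate under your lamps.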